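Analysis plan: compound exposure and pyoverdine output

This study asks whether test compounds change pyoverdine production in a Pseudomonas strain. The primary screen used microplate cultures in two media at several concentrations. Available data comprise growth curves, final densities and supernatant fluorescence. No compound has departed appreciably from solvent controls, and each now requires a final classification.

Negatives will remain provisional until retested in flasks. Oxygen limitation in wells may suppress control production and obscure inhibition, which agreement between media cannot rule out.

Each compound will be retested at its highest screened concentration compatible with normal growth, in one screening medium, using Erlenmeyers at one-tenth fill and about 180 rpm. Concurrent plates will share inoculum, medium, solvent and temperature. Both formats will have solvent controls and at least three biological replicates, sampled at comparable growth phases.

Fluorescence will be corrected with compound-only blanks and divided by density. We will estimate R = treated/control with a confidence interval per format, and compare control production between formats. A margin of meaningful change will be fixed beforehand.

Compounds with both intervals inside that margin will be classified as having no substantial effect under the stated conditions. Discordant results will both be reported, followed by dose responses in the responsive format. Imprecise results will be called inconclusive.

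Because supporting evidence involves one strain and an unconfirmed mechanism, we will not attribute differences to oxygen without varying flask fill volume.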